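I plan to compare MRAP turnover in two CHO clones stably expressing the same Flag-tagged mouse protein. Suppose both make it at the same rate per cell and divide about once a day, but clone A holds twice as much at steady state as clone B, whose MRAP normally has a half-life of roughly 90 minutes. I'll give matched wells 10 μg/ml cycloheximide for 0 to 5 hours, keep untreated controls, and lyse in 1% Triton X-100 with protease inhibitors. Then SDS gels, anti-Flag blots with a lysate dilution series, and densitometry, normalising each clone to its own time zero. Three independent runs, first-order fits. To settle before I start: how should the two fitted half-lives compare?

Steady-state abundance equals synthesis rate divided by the loss rate constant, so with equal synthesis, clone A must lose MRAP half as fast. Growth could upset that reading, because division dilutes protein in normal culture but largely stops under cycloheximide. However, daily doubling contributes only about 0.03 per hour, against 0.46 per hour for degradation in B. Halving their sum and subtracting dilution gives A roughly 0.22 per hour, or a half-life of 3.2 hours, a correction too small for blots to resolve. Five hours covers enough decay to fit both clones. The simple expectation holds: A's half-life should be about twice B's, roughly 3 hours against 90 minutes.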